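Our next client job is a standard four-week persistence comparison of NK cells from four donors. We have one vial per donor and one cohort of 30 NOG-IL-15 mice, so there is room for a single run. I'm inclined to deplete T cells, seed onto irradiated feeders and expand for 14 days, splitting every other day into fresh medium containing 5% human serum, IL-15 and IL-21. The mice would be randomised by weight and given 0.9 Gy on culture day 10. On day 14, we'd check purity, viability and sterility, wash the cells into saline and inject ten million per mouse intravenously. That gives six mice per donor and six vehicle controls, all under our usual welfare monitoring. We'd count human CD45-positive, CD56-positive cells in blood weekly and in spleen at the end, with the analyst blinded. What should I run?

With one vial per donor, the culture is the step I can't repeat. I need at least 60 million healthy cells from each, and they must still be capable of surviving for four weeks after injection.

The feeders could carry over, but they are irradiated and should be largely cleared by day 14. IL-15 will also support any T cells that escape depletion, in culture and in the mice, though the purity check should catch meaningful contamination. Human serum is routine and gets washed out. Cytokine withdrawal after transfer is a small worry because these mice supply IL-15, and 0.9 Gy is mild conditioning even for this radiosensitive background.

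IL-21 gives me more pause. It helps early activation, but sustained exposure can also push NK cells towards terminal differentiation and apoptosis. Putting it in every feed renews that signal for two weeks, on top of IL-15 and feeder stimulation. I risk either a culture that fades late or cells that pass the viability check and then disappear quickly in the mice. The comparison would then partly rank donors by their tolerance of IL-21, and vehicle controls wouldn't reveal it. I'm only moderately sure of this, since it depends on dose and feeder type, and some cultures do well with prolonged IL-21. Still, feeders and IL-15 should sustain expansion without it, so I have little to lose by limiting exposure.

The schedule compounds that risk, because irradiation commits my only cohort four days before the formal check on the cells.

The cohort is as irreplaceable as the cultures, so I should also ask whether the cells will be safe in the state I inject them. They would arrive straight from stimulation into irradiated hosts. General principles wouldn't tell me that this needs changing, but it has been found experimentally that it can cause sharp weight loss within two days, varying by donor. T-cell depletion can't be relied on to prevent it, and losing mice from one group would distort the ranking. Cells rested without cytokines are usually better tolerated and still persist. The evidence is limited and varies between labs, so our run needs its own check.

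I'll confirm on day 10 that every culture is heading for a surplus, then give 0.9 Gy. On day 12, all four cultures will be washed and reseeded without IL-15 or IL-21, which also shortens the exposure that worried me. I'll inject ten million viable cells on day 14 and track each group's weights daily.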